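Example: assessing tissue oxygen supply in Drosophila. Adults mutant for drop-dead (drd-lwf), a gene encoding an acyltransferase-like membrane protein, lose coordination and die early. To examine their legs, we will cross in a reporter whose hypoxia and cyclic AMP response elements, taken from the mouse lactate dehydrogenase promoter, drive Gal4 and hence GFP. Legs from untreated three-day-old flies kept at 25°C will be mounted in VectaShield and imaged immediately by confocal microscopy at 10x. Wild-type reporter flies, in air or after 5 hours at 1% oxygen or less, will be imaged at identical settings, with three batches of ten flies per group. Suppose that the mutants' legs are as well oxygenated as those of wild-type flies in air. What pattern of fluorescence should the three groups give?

I'm asking what separates these legs besides oxygen. Could the mutation disable the hypoxia pathway? That could conceal real hypoxia, but nothing about an acyltransferase-like membrane protein particularly suggests it, and normally oxygenated mutants would be dim either way.

Could sick flies activate the reporter through its cyclic AMP elements? Those elements mainly cooperate with the hypoxia elements, and normal oxygen keeps Sima, the fly's HIF-alpha, degraded. Altered cyclic AMP might nudge the baseline, but I doubt it would mimic severe hypoxia. Cuticle autofluorescence might also differ between genotypes, although it should be distinguishable from GFP inside the leg.

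The positive control differs in timing, too. It has only five hours to make Gal4 and then GFP, which needs oxygen to mature. Near-anoxia could weaken its signal, but around 1% oxygen permits some maturation, and handling in air adds more. Conversely, a few minutes under a coverslip cannot induce appreciable new GFP in the other groups.

I therefore expect mutant legs and wild-type legs in air to be similarly dim, showing mainly cuticle autofluorescence and basal GFP, while legs from hypoxia-treated wild-type flies should be clearly brighter.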